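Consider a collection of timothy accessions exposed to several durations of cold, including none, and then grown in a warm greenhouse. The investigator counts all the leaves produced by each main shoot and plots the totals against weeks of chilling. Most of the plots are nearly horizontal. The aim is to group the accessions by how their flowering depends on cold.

Question 1: What do the horizontal plots establish?

They leave the cold requirement undetermined. Winter cereals make fewer leaves as chilling accumulates, but timothy can head weeks earlier, or head only after cold, with little change in leaf number.

Question 2: What should the investigator measure to form the groups?

She should record heading dates and the proportion heading for about 100 days at 15–20 °C in 16 h days, listing plants that never head. She should also classify main and side tillers separately as vegetative, elongating or generative. Palpable nodes do not prove flowering, so uncertain apices need dissection. An accession is cold-requiring when only chilled plants head, facultative when cold speeds or increases heading, and unresponsive when heading is just as fast and complete without it.

Question 3: Does an accession belong to its group under all conditions?

No. A northern type may depend on chilling at 16 h and flower freely without it at 20 h, so the photoperiod belongs in the classification. The supporting evidence is modest, and she should confirm her groups in a second run with known northern and southern checks.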